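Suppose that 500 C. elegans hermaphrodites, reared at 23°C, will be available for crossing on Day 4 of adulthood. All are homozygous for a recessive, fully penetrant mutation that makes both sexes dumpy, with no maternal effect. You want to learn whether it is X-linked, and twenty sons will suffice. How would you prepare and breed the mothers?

Model answer. These parents must reproduce after their fertility has waned. That can spoil an experiment when each parent is irreplaceable, because any that fails to breed takes its genotype with it. Screens that breed from Day 4 worms therefore benefit from a day on FUdR at the onset of adulthood, which, for unknown reasons, can raise the yield of later matings.

Here, however, all the mothers carry the same mutation, and the answer lies in the appearance of a few sons. A pulse might produce more of them, but it cannot change which parent supplies their X chromosome.

Rear the mothers on ordinary seeded plates, transferring them away from their larvae, and add young wild-type males on Day 4. Dumpy sons indicate X-linkage, and normal sons indicate an autosomal mutation.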